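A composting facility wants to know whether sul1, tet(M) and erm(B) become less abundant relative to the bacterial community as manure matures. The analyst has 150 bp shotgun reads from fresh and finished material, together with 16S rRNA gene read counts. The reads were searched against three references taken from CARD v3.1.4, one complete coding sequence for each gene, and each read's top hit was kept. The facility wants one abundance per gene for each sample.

Top-hit counting is suitable for this job. It becomes misleading when several references share the sequence that a read covers, especially when a database lists pieces of one allele under separate names. In the full CARD v3.1.4 release, for example, OXA-33 and OXA-140 are shortened duplicates of OXA-4. Hits to those entries must be traced to the full-length allele, merged and confirmed by assembly, or one gene will be reported as several.

Here the search contained one complete sequence for each of three unrelated genes. No reference lies inside another, and a good match to one will not tie with either of the others. There is nothing to merge, so proceed in the usual way.

1. Apply the same read quality, identity and alignment length thresholds to every sample.
2. Count each passing read once, under its top hit. Treat paired reads the same way in the resistance gene counts and the 16S counts.
3. Check that reads are spread along each reference, as they should be when the whole gene is present.
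4. Calculate copies per 16S rRNA gene as (gene reads / gene length) / (16S reads / 16S length), with both lengths in base pairs. Dividing by length allows for the larger number of reads that a longer gene yields.
5. Compare fresh and finished compost for each gene, showing the variation among replicate samples. Record a gene with no passing reads as not detected at that sequencing depth.

Report the results as sul1, tet(M) and erm(B), and list the references, database release and thresholds. Each total includes close variants that pass those thresholds, which suits a question asked at the level of the gene. The facility has not asked for alleles or hosts, so the comparison can go ahead without assembly.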